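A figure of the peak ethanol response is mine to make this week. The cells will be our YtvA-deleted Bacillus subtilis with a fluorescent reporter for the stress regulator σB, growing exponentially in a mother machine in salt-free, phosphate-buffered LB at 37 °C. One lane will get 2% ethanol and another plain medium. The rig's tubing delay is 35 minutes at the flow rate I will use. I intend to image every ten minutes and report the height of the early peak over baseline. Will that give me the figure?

What would make an early reading misleading? It goes wrong when the signal is still building long after I have stopped looking. In this strain and device, 60 µg/ml mycophenolic acid does that: the reporter needs about three hours to get halfway up and then stays high, so the first hour misses most of the response. With that drug I would need a long pilot to find where the curve flattens.

My only stressor, though, is ethanol at 2%. In these same cells and conditions it gives a transient spike. The additional sustained signal comes with 4% ethanol, which I am not using. The early peak is therefore exactly the quantity I want, and waiting for hours would only let it fade.

I will count from 35 minutes after the medium switch, when the ethanol reaches the cells, and follow the signal through its rise and fall. Then I will subtract the pre-ethanol baseline from the peak of the population average and plot it beside the plain-medium lane. The plan goes ahead as written.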